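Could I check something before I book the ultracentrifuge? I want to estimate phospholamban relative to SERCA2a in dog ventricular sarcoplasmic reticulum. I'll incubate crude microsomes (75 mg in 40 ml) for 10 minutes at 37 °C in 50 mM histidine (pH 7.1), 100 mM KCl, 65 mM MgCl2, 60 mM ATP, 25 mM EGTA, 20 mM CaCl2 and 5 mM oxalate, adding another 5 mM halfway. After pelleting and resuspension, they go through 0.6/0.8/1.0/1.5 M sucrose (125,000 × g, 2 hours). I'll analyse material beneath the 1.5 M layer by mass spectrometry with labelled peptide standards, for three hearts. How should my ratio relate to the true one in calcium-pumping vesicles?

Your ratio should be a good estimate of the true one in calcium-pumping vesicles, so go ahead and book the run.

What I'd ask is whether anything could bring these two proteins to the bottom without pumping. Could calcium oxalate simply precipitate in the medium? The totals look alarming, but 25 mM EGTA holds nearly all of the 20 mM calcium, leaving roughly a micromolar free at pH 7.1. Your oxalate reaches 10 mM, but some is complexed by magnesium, and the high ionic strength raises the effective solubility. That leaves the medium around or below saturation, with little drive to form crystals in ten minutes. Inside a pumping vesicle, calcium rises by orders of magnitude, so that is where the precipitate forms. Even a few stray crystals outside would carry very little membrane protein.

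Could unloaded membranes sink anyway? The density of 1.5 M sucrose is about 1.19 g/ml, whereas unloaded sarcoplasmic reticulum is roughly 1.10 to 1.17 g/ml, so it should stop in or above that layer. Some mitochondrial or myofibrillar debris may get through, but it contributes essentially no phospholamban or SERCA2a. That would lower the amount of each per milligram of total protein while leaving their ratio alone. To shift your answer, unloaded reticulum would have to make up a substantial share of the pellet and have a different ratio, and this gradient works against that.

So the two proteins you recover will come overwhelmingly from vesicles that loaded themselves. Because they travel in the same membranes, losing some vesicles along the way costs you both together. Convert each to moles using its labelled standards, divide phospholamban by SERCA2a for each heart, and report the mean and spread of the three as phospholamban monomers per pump.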